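A brain imager would naturally assume that activity rising with a chosen option's value encodes that value. But confidence rises with value and tracks the same prefrontal activity. Leaving it out fixes its coefficient at zero, and value collects the credit. Any omitted term can distort those retained in this way.

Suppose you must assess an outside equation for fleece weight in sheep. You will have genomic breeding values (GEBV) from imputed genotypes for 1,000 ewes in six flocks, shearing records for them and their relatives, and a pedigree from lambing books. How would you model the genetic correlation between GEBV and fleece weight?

A sum of marker effects looks purely genetic, which invites setting other terms to zero untested. The surviving terms would then take up their share.

| Imaging | Sheep |
|---|---|
| Brain activity | GEBV and fleece weight |
| Omitted confidence | Omitted GEBV residual variance and covariance |
| Inflated value effect | Inflated genetic variance or covariance |

In theory, excess variance understates accuracy and excess covariance overstates it. In cattle, estimated GEBV heritability can fall to 0.4, probably through genotype and pedigree errors. In sheep this is a suspicion, though checking it requires no new measurement.

Fit the GEBV alone with animal and residual effects to see whether its heritability falls short of one. Then estimate both residual variances by bivariate REML, plus their covariance, since ewes supply both observations. Fix the GEBV residual near zero only if it converges there.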